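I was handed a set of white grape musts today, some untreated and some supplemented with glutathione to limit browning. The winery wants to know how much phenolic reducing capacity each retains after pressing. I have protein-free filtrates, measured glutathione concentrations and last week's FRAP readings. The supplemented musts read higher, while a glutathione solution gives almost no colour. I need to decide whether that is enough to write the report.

I must mask the glutathione first, adding 2.5 moles of mercury(II) acetate per mole before repeating FRAP. That means handling highly toxic material and arranging hazardous-waste disposal.

My pale control proves little. Twice as much thiol as phenol can double the colour, or nearly quintuple it for certain pairs, exceeding what simple recycling arithmetic predicts. I could be mistaking analytical bias for preserved phenolics.

Those factors describe pure compounds, so I will check that glutathione-spiked must, once masked, matches its masked unspiked counterpart. Any total-capacity figure will come from CUPRAC.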